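Native immunoblots are used to measure how much Sigma-1 receptor is assembled into complexes. An antibody that looks clean on denaturing blots can add a band here that persists in cells without the receptor, inflating the estimate. Its origin is unknown. The general point is that selectivity demonstrated under one condition may fail under another.

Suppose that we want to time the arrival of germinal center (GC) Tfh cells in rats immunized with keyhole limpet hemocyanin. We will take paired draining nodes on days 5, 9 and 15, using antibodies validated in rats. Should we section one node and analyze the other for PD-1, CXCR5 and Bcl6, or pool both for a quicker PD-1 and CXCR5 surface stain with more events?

The pooled design relies on one readout under changing conditions, so anything else that acquires the signal will be counted as the target.

| Part | Blot | Rat nodes |
|---|---|---|
| Trusted signal | Antibody binding | PD-1^hi CXCR5^hi |
| Familiar condition | Denatured sample | Mature GCs |
| New condition | Native sample | Early response |
| Possible error | Too many complexes | Premature GC-Tfh onset |

The resemblance is one of logic only. A knockout exposes the false band, whereas early T cells may truly express both markers and need independent staging.

In mouse influenza, cells can enter the high gate before GCs develop, with intermediate Bcl6, while its later occupants have far more. That finding is not uniform among laboratories and needs checking in rats, so choose the first design. Look for GCs in each sectioned node, and count GC B cells in its partner. Measure Bcl6 as mean intensity, since percent positive hides the difference. Date GC-Tfh from the first harvest with GCs and high-gate Bcl6 clearly above that of intermediate PD-1+ CXCR5+ cells.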